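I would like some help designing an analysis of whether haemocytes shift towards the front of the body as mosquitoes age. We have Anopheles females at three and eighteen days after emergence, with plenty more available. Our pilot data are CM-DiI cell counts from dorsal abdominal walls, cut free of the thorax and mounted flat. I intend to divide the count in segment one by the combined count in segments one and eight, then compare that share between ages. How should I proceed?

Your numerator comes from the segment beside the cut through the flight muscles. Once disrupted, those fibres take up CM-DiI and obscure adjacent haemocytes. Segment eight is too distant to be affected, so the error does not cancel and the anterior share comes out low. If the masking differs with age, it could also create or conceal a shift. Collect fresh counts from uncut females.

1. Define the boundaries of both segments in advance, and include both ages in every session.
2. Inject PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342. Make the wound small and keep it clear of both scoring areas.
3. Hold the live females at 27°C for 20 minutes, then cold-anaesthetise them.
4. Restrain each one whole on a slide, dorsal side up. Move the wings to expose the junction, and put no pressure on the thorax.
5. Without delay, count both segments through the cuticle, verifying nuclei wherever they show.
6. Assess visibility at each age. Deep cells and those under dark cuticle can escape detection, so a difference in pigmentation or autofluorescence could pass for a difference in cell number.
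7. Dissect a subset from each age afterwards and recount. Calculate intact minus dissected for each female, and look for muscle that has become fluorescent. This shows roughly how much the pilot missed. No general correction factor exists, and washing or fixing should not be assumed to help.
8. From the intact counts, calculate S1 / (S1 + S8) for each female, where S1 and S8 are the two segment totals. Estimate the age difference with a confidence interval, treating females as the replicates.

Report both raw counts alongside the share, since it will also rise if segment eight simply loses cells. A changed share describes distribution and does not by itself show that cells moved.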